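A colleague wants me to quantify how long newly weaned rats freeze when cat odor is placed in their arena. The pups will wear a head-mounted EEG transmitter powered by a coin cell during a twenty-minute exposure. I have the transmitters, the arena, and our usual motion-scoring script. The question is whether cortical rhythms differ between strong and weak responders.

A pup resting its transmitter on the floor could pass for a strong responder, and my eyes would be fooled along with the script. This concern comes from limited observations in mice, so I will check it in our rats. I will take twenty-minute side views of habituated pups without odor, both wearing and not wearing the transmitter. Propping, or extra immobility beyond normal daily variation, means reducing the load and trying again. If ambiguous postures stay common, I will measure freezing in other, unequipped pups and align EEG to odor onset.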